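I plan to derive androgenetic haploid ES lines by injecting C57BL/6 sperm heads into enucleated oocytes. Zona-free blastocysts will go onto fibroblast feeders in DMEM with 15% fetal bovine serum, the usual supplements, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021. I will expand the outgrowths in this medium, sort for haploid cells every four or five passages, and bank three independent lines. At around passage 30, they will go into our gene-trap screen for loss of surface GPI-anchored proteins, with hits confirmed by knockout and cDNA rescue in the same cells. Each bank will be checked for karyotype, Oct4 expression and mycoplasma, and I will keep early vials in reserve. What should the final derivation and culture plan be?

The thing I am most likely to run out of is haploid cells. They diploidize spontaneously and the diploids tend to outgrow them, so a long unsorted stretch could leave a population in which a second allele masks most gene-trap insertions. Sorting every four or five passages is a reasonable pace against that drift, and each sort tells me how quickly a line is converting. Sorting much more often would cost cells and add dye and shear stress. Three lines and early vials give me room to lose an unstable one.

Embryos will be scarce too. About half the sperm heads carry a Y, and those embryos, lacking an X, will not yield lines. That lowers the return per injection without compromising the lines I get. Serum could encourage differentiation, particularly on a C57BL/6 background, but feeders, LIF, and Src and GSK3 inhibition together should hold self-renewal, and Oct4 will reveal a gross failure. I see no clear gain from switching to a MEK inhibitor.

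Thirty passages is long enough for paternal imprints to erode, even in this medium. That would matter if I wanted to make mice by injecting these cells into oocytes. GPI anchor synthesis, however, is a housekeeping process that I have no reason to think depends on those imprints. Long culture could also throw up a stray mutation or silencing event that removes surface staining, especially with only one copy of each gene, but such a false hit should fail fresh knockout and cDNA rescue. Leftover feeders carry their own GPI-anchored proteins, so they are unlikely to pass as mutants.

I will go ahead as written, deriving and expanding in the stated medium, sorting every four or five passages, and banking three checked lines with early vials in reserve. I am fairly confident that this will deliver suitable cells for the screen at around passage 30.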